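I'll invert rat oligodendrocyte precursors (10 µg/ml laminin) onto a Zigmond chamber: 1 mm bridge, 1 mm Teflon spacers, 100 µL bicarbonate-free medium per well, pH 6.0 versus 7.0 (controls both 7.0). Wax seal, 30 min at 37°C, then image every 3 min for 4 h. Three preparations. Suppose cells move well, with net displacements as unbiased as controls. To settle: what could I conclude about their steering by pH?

The obvious reading is that motile cells don't steer by pH between 6.0 and 7.0. That requires the gradient to have lasted through imaging.

The spacers make this doubtful. A Zigmond chamber normally preserves its gradient by connecting the wells through a film roughly 10 µm deep. A 1 mm gap allows about a hundredfold more exchange. Assuming a bridge 10 to 20 mm long and buffer diffusion of roughly 0.0006 mm²/s, the difference between 100 µL wells decays with a time constant of roughly one to a few hours. Flow during loading and convection on warming could erase it much sooner, even before the first frame. Wax stops evaporation but not internal mixing.

The cells probably spent much of the recording in a weak or absent gradient, so the result cannot show that they ignore pH. Repeat with a thin gap or a flow-maintained gradient, and confirm the pH profile across the bridge with a ratiometric dye over the full 4.5 hours.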